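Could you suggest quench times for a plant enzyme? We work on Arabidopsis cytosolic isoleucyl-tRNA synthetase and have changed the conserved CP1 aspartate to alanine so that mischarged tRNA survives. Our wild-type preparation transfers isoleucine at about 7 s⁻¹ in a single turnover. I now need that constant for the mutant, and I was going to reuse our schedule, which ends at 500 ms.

Allow for a slower enzyme before you commit your tRNA. Although this aspartate lies far from the synthetic site, replacing it can slow synthesis around three- to fourfold. Transfer is spared in the *E. coli* enzyme, but that is a poor guide to other orthologues. Direct evidence for slower transfer covers just one bacterial enzyme, so plan for anything from 7 down to 1.4 s⁻¹. At the low end, your schedule would stop with the reaction half finished.

1. Preform the enzyme-bound adenylate and mix it with limiting labelled tRNA.
2. Quench one sample at 300 ms and another at 4 s, which are about three and forty wild-type half-lives.
3. Subtract background and divide the first signal by the second to get f. Unchanged transfer gives about 0.88, and threefold slowing gives 0.5.
4. Calculate k = −ln(1 − f)/(0.3 s), then sample at 0.25, 0.5, 1, 2 and 4 times 0.693/k.
5. Fit y = y₀ + A(1 − exp(−kt)). Accept k if the curve levels off and twice as much enzyme gives the same value.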